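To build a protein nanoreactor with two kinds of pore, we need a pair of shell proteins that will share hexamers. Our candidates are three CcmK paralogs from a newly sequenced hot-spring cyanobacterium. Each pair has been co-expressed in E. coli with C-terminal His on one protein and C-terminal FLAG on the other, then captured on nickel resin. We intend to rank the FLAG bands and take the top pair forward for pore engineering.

Start from what produces a band:

FLAG signal ∝ bait recovered × detectable partner per bait.

Tag position can alter the first factor through proteolysis or insolubility, and can also alter the second, by mechanisms that remain unsettled. Because these effects differ between paralogs, they do not cancel, and your ranking could discard the best pair. It follows that you must vary the tags. Co-express each pair in all four terminal arrangements, beside a His-bait/FLAG-bait control representing efficient mixing. Keep each pair's arrangement with abundant, intact bait and the strongest signal, and only then choose a pair to engineer.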